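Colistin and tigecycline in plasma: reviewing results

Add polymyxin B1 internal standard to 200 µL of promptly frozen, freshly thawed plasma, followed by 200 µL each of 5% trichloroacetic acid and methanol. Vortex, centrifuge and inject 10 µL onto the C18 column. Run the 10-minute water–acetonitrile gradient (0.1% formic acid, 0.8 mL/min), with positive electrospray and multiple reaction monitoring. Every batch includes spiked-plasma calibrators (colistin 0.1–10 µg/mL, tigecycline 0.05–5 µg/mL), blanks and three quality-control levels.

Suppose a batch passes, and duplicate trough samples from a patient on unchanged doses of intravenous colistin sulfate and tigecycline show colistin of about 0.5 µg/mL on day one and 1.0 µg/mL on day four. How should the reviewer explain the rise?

Consider a colistin molecule in this patient. Given as the sulfate, it is already the active drug, so there is no pool of methanesulfonate prodrug to generate more while the tube waits. It is frozen promptly, thawed briefly, and released from protein by acid and methanol, in which it is reasonably stable. It could stick to plastic along the way, but plasma proteins limit that, and similarly handled samples should lose similar small fractions.

Its riskiest moment is in the electrospray, where it competes for charge with whatever survived precipitation. Patient plasma can differ from calibrator plasma, and duplicates would share that error. However, salts mostly elute early, and polymyxin B1 is a close analogue that should experience much the same conditions. To create this rise, the colistin-to-standard response would have to change twofold between two samples from one person. A residual difference of roughly 10–20% is more plausible, and both results are well above the lowest calibrator. Comparable internal standard areas would be further reassurance.

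Back in the patient, the molecule has a half-life of very roughly half a day, so many like it remain when the next dose arrives. With twelve-hourly dosing, half would carry over, and troughs would climb from 0.5 to 0.75 to 0.88, approaching 1.0 µg/mL.

The reviewer should report a real rise, most likely ordinary accumulation towards steady state on unchanged doses. Checking sampling times, any loading dose and renal function is sensible, but the doubling alone implies neither assay error nor a tigecycline interaction.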